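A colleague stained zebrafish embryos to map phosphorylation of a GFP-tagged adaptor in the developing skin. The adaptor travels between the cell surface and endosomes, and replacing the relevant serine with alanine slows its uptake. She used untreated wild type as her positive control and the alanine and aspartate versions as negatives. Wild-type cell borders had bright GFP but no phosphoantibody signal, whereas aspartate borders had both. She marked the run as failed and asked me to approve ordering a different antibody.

I would hold the order, because a working antibody can give exactly this picture. GFP abundance does not tell us where the phosphorylated fraction is. That fraction may form as the adaptor departs and survive only briefly inside the cell. Meanwhile, an antibody that accepts aspartate sees an epitope that phosphatases cannot remove, wherever the mutant sits. Her control assignments need testing, in this order.

1. She should load wild-type, phosphatase-treated, alanine and aspartate protein side by side. A clear aspartate band with weak or absent dephosphorylated and alanine bands would support using that mutant to show detection, although it cannot show phosphorylation.
2. She should take the slow alanine uptake as a reason to search the interior.
3. Most importantly, she should trap wild-type adaptor there and stain it beside untreated siblings. Brefeldin A is useful only if this route responds, so GFP must visibly accumulate. Borders and interior each need their own intensity and colocalization measurements.
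4. The same treatment must go to alanine embryos and to a knockout lacking any paralogs with the epitope. Endogenous paralogs could add signal in the alanine embryos, so their lack of GFP-associated staining needs confirming.
5. She should compare borders again in matched aspartate and wild-type embryos. Signal at aspartate borders argues that the antibody reaches that compartment.
6. She should repeat the set independently and draw her cutoffs from it.

If this validates the antibody, a run passes when aspartate signal matches GFP and trapping adds GFP-associated internal signal to wild type but not to negatives. It fails when those positives disappear or negatives copy them. Unstained wild-type borders do not count against it.

The precedent is narrow, involving one antibody and an overexpressed plant protein. Even a clean result would not prove that phosphorylation drives uptake, since treatment could induce the modification or the border epitope could be hidden.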